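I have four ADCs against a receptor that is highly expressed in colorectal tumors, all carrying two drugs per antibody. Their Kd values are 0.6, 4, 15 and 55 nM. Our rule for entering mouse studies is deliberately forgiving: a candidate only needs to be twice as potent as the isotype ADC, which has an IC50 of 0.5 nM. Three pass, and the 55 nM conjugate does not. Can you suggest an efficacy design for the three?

Please plan for four. However forgiving your rule is, it asks for something the assay may be unable to show. Nonspecific uptake or free drug kills half your cells at 0.5 nM, where the fourth conjugate's occupancy, C/(C + Kd), is about 1%. It could still lead in mice, where tighter antibodies tend to stick beside vessels and disappear sooner through their target.

First confirm that each antibody internalizes and that each conjugate is of good quality. Titrate binding to about 1 µM on antigen-positive and antigen-negative cells. Exclude only those that fail these checks.

Then give equimolar doses at your expected active level, one third of it, and one ninth, going lower if the groups remain tied. Include isotype arms to establish target dependence. The low doses and a full six to seven weeks of observation matter most, because early responses can look alike before some tumors return. Collect tumors for human IgG staining on days one to three, and serum through at least day 21.

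A moderate binder's advantage is not assured. Take whichever tolerated conjugate holds tumors down longest at low dose.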